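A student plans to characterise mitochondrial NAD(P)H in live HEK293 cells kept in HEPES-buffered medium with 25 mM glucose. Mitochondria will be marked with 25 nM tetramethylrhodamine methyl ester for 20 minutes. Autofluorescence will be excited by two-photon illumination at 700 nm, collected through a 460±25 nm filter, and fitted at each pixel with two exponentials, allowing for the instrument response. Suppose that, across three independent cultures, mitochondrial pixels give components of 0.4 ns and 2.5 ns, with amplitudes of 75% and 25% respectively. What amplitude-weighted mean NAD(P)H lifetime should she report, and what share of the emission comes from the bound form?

I first want to know whether the light passing 435–485 nm really comes from NAD(P)H. Excitation at 700 nm will also excite flavins and the rhodamine dye. However, flavins peak near 525 nm and emit very little below 485 nm, while the dye peaks near 575 nm, well outside the filter. A contaminant would need to supply a sizeable fraction of the photons to shift the fit materially, and I see no likely source in HEK293 mitochondria, where NAD(P)H is abundant. At 25 nM, the dye should also perturb respiration very little. The fitted 0.4 ns and 2.5 ns match the usual free and protein-bound values.

Next I need to separate amplitudes from photon shares, because each component's integrated emission is its amplitude multiplied by its lifetime. The free component gives 0.75 × 0.4 = 0.300 ns, and the bound component gives 0.25 × 2.5 = 0.625 ns.

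I would have her report their sum, an amplitude-weighted mean lifetime of 0.925 ns, or about 0.93 ns. The bound form supplies 0.625/0.925, or about 68% of the emission, although it accounts for only 25% of the amplitude.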